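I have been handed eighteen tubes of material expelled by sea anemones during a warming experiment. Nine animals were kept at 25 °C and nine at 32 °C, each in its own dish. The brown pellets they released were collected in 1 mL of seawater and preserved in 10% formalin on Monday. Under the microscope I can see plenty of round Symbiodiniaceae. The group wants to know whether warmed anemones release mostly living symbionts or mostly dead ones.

A quick tally of intact cells would probably overstate how many were living, because a dead symbiont can keep its outline. If warming leaves many such cells, I could miss the very difference we care about.

The formalin need not stop me from using a dye. Symbiodiniaceae fixed alive in 10% formalin reportedly still keep trypan blue out during a short stain, while those already dead let it in. These tubes should therefore be usable.

Support for that is thin, so my first job is to isolate symbionts from a healthy anemone, heat-kill half, and fix both halves. After matching storage and handling, I need brown healthy cells, blue killed cells, and known mixtures that read true. I can tune staining and blending on these, and will settle for reporting intactness only if they will not separate.

For each tube, I will note the sample and fixative volumes, homogenize for about five seconds in the hood, and keep what passes through 120 µm and then 20 µm nylon mesh. Adding 40 µL of 0.4% trypan blue to 60 µL of filtrate gives 0.16%. After five timed minutes, I will make eight hemocytometer counts in brightfield with the 20× objective. I am looking for round cells of 6–12 µm with organelles and a pyrenoid or accumulation body, confirmed at higher power.

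Golden-brown means alive at fixation and blue means dead, so the live fraction is brown/(brown + blue). For live density, I multiply the chamber's brown cell concentration by the fixative dilution and by 5/3 for the stain. A tube without cells has zero density and no defined fraction. Each anemone is one replicate.

My report will say that completely destroyed cells are invisible to this count, and that testing whether the brown ones can divide would take unfixed pellets.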